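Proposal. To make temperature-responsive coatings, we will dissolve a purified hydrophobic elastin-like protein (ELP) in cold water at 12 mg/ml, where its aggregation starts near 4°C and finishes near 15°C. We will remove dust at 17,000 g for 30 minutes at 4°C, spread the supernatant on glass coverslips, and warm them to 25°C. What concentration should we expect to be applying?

Review. Your clean-up takes place just as the wanted material begins to associate. In that borderland even a clear liquid can hold small aggregates, and prolonged centrifugation probably collects progressively more of them while leaving the bulk behind.

Some ELP will thus leave with the dust. Budget for about 8 mg/ml, a loss of a third, although that figure comes from a single construct. Assuming 12 would overstate the protein on each coverslip, while assuming total loss would make you abandon a workable method.

I recommend a 2-minute spin, which should leave nearer 10 mg/ml. Measure the ELP in pellet and supernatant to confirm this, and extend the time only if dust remains. Make this change before considering urea as a solubiliser: at 4 M it can suppress the transition to at least 50°C, so warming to 25°C would no longer deposit the protein.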